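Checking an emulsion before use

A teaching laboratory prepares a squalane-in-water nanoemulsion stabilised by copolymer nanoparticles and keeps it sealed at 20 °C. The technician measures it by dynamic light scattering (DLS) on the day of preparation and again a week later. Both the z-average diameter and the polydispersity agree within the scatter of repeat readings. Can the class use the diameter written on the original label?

Yes, the label can stand. A steady z-average can conceal coarsening when a slightly water-soluble oil, such as n-dodecane, spends weeks diffusing from small droplets into large ones. Such samples need their whole size distribution measured by analytical centrifugation. Here, however, the oil is squalane, which is so insoluble in water that this Ostwald ripening is negligible over a week at room temperature. The polydispersity gives no sign of broadening either. Record both sets of readings with their repeatability, and use the emulsion as planned.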